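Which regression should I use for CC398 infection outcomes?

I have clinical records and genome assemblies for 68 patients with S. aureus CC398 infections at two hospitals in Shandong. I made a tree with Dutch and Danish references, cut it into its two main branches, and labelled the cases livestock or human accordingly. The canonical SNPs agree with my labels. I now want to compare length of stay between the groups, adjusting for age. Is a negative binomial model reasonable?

It may be, but your grouping variable needs attention first. The two-way cut and the SNPs agree because both ask whether an isolate belongs to the classic Western livestock clade. Chinese animals carry another CC398 lineage, pig MRSA among its members, which lands on the "human" side of both tests. Any such cases are currently in your comparison group.

European references cannot reveal them. Download Chinese animal genomes, susceptible as well as resistant, add farm worker genomes, and rerun the core tree after masking recombination. Then overlay hosts, SCCmec and gene content, and code by supported clade:

- Classic livestock cases have livestock SNPs and usually tet(M).
- Regional livestock cases have human SNPs, sit among animal isolates and lack the full scn, chp and sak set. Finding tet(L) strengthens the call, although no single gene settles it.
- Human-associated cases sit among human isolates and mostly keep those immune evasion genes.
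- Anything else stays unresolved.

Recount before choosing a model, because some groups may be too small for regression. Also, name the variable "ancestry", since it does not establish that a patient had animal contact.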